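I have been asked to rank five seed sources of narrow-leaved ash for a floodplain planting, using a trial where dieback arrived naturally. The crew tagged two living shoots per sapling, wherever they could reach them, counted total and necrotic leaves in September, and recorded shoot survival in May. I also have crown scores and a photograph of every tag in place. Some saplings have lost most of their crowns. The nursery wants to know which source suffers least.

Before averaging by source, I need to know what those tags are on. A sapling with a dead crown may offer little except vigorous collar sprouts. In common ash, these can show little leaf necrosis and survive the winter even though their host is highly susceptible. My worst source could come out on top simply because it has resprouted most.

I will classify shoot origin from the photographs, then plot necrosis and mortality against origin and leaf count within each block. Shoots with more than 20 leaves go into their own class. I will rank the sources on ordinary branch shoots, with crown scores alongside so that trees with only sprouts still count as badly damaged.

Then I will repeat the ranking with everything included. For a sprout fraction f, pooled mortality is (1 − f) × ordinary mortality + f × sprout mortality, so a source with half its tags on sprouts could appear to lose half as many shoots.

The evidence is thin and comes from another species. My graphs must show whether the pattern and the cutoff hold here.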